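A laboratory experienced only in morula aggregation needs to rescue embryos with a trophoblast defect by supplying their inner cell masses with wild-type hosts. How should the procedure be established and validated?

Use tetraploid hosts, which supply trophoblast but contribute little to the fetus. Electrofuse marked wild-type two-cell embryos (start near 1 kV/cm for 40 microseconds in 0.3 M mannitol), keeping only those fused within an hour. Isolate E3.5 ICMs by immunosurgery and sandwich each between two zona-free four-cell tetraploids in your usual wells. Culture overnight and transfer blastocysts to 2.5-day pseudopregnant recipients.

Establish this with wild-type ICMs first, confirming enclosure and live births, and transfer host-only controls, which should give no pups. Then compare mutants with littermate donors, genotyping lysed trophectoderm and confirming on fetal tissue. Check that fetuses are donor-derived and trophoblast is host-derived.

Hosts also supply yolk sac endoderm, so rescue alone proves only an extraembryonic defect. If enclosure fails, arrange injection into tetraploid blastocysts.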